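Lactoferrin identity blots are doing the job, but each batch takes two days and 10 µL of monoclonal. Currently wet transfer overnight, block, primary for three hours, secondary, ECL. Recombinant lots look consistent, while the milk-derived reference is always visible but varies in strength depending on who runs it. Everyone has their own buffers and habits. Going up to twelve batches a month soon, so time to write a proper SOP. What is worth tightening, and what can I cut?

I'd tighten reference handling first, since that is what varies, and cut the overnight transfer.

1. Freeze single-use aliquots of one quantified reference lot. Fix the load, reducing agent and heating, for example 50 mM fresh DTT at 95 °C for five minutes. Reduction may affect monoclonal binding differently for natural and recombinant protein, so first blot both with and without DTT, and choose a condition that reliably detects the milk reference too.
2. Use shared buffers and one blocker, such as fish gelatin. Avoid milk, which contains lactoferrin.
3. Transfer cold at 100 V for 60 to 90 minutes, then check with Ponceau.
4. Try one hour of primary at the current and half concentrations, in the smallest volume that covers the membrane.
5. Run several batches per gel, with fixed imaging settings and pass criteria based on band position and a clean negative control.

Before issuing the SOP, have two people compare this one-day version with the current method.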